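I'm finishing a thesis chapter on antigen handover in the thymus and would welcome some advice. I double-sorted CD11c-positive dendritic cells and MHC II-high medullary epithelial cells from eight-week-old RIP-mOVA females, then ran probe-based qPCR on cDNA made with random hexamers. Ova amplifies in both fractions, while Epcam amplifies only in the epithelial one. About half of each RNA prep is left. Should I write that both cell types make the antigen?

Such data can arise because hexamers copy sense and antisense RNA into templates for the same amplicon. Broad signal is typical of RIP-mOVA, whereas RIP-OVAhi shows it only in mature medullary epithelium, so the promoter settles nothing.

Split your remaining RNA into three reverse transcriptions: reverse primer for sense, forward primer for antisense, and no primer for background. Read copies from standard curves and subtract that background. Your dendritic cells might truly express Ova, so also check sense RNA in situ. Until then, write that their antigen could be made or acquired.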